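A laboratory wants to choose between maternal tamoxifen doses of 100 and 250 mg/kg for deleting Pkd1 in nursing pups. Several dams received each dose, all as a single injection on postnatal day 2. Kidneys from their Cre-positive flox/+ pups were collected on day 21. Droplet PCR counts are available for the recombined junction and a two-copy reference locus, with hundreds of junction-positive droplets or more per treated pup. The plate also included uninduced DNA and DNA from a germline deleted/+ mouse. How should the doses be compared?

These counts arise because each recombined chromosome carries one new junction, while every diploid cell contributes two reference copies. The molecules are distributed randomly among droplets, and a droplet turns positive if it receives at least one.

1. Convert droplets to copies. If the mean occupancy is λ, the chance of a negative droplet is exp(−λ). For each target, λ is therefore −ln(negative droplets/total droplets).

2. Form Q, the junction occupancy divided by the reference occupancy. In N heterozygous cells with a deleted fraction f, there are fN junctions and 2N reference copies, so ideally Q = f/2.

3. Calibrate against the germline deleted/+ sample, for which f is 1. Its ratio, Qs, should be close to 0.5, and percent deletion is 100 × Q/Qs. Check that uninduced DNA gives negligible signal.

4. Check precision. Relative counting error is about one over the square root of the number of positives, so hundreds of positives put it below 10%.

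5. Consider whether the groups can be compared directly. When tamoxifen is given through milk at different pup ages, measured deletion can decline far faster than growth would suggest, reaching about 1% after the first week. Each induction day then needs its own pilot. Here every dam was injected on day 2, so induction age cannot separate the groups. The assay also counts chromosomal junctions, so retained excision circles cannot pass as intact alleles. The ordinary dose comparison is appropriate.

6. Average the pups within each litter, since the dam received the treatment. Calculate the difference between dose groups from those litter means, with a Welch confidence interval.

Choose the lower dose if it gives enough deletion and the interval excludes a worthwhile gain from the higher one. Similar values would be unsurprising, because the response to dose can saturate.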